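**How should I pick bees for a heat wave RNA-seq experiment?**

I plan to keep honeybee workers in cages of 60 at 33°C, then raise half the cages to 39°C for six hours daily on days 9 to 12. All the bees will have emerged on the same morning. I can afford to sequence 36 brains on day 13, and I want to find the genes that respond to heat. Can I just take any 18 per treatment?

Most people treat same-age bees as interchangeable, but by day 8 even a dark cage holds both nurse-like and forager-like workers. Around ten times more brain genes separate those states than separate gut microbiota treatments. A chance surplus of forager-like bees in your hot cages could pass for a heat response.

Collect extra bees at random across many cages, weigh them, score their hypopharyngeal glands blind, and keep brains and carcasses at −80°C. Give each gutted thorax and abdomen ten minutes in hexane, concentrate to about 100 µL, and run GC–MS. Cluster relative hydrocarbon peak areas, with Euclidean distances and Ward's criterion, alongside nurses and returning pollen foragers from your source hives. If your bees fall into both groups, try classifying first and picking brains to balance states across temperatures.

*Follow-up: Is that certain to give a cleaner answer?*

No. You can count on the split and on hydrocarbons to classify it. Balancing is only worth a try, since it uses more bees and discards part of the real response if heat changes state. Test it on a small batch before committing all 36 libraries.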